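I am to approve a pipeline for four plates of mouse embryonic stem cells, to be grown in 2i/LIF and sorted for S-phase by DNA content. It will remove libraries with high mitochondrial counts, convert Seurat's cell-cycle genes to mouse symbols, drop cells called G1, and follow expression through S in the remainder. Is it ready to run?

One filter lets an imported signature overrule a physical measurement. If a signature fits poorly, failure to detect it looks just like absence of the state.

Here the signature comes from human tumors, and G1 only means two negative scores. I would be deleting good cells as contaminants, potentially more than half, well beyond the quarter I'd guess from scores centered on zero. The survivors would be early S, labeled S, and late S, labeled G2/M, so I'd lose the middle. Biological mismatch is the suspected reason, and renaming genes can't repair that.

So the G1 filter goes, and since another line's progression markers are unlikely to serve, we need our own. I'll request G1 controls and lysis with carboxylic acid magnetic beads, keeping chromatin for DNA sequencing and supernatant for RNA. With about four million DNA reads per cell, I'll calculate the fraction replicated and select genes that track it among cells at 10–90%.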